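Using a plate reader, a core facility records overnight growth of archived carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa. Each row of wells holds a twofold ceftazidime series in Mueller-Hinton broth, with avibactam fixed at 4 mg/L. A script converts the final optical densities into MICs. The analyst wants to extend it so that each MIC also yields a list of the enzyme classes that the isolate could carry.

Optical density reflects growth, which depends on how much ceftazidime escapes hydrolysis. Class B enzymes evade avibactam, but hydrolysis requires both an intact enzyme and zinc, which standard broth may undersupply. A low MIC therefore fits an absent gene, a broken gene, or a working enzyme short of zinc. Their proportions vary by collection, and reading the plate manually cannot separate them.

It follows that the script must retain class B for every species pending NDM, VIM and IMP PCR. For susceptible carriers, assay carbapenem inactivation with and without EDTA, and suspect zinc only after demonstrating activity.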